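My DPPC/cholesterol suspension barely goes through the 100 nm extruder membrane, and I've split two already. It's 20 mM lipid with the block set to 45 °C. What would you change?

I'd raise the block to 60 to 65 °C. DPPC melts at 41 °C, cholesterol broadens that transition, and the syringes run cooler than the block, so your lipid is probably still too stiff. Hydrate at the same temperature for 30 to 60 minutes, and let the loaded extruder equilibrate for 10 minutes before pushing.

If it still resists, large multilamellar vesicles are probably blocking the pores. Do five freeze-thaw cycles between liquid nitrogen and a 60 °C bath, then make five to ten passes through 400 or 200 nm before 11 to 21 passes through 100 nm. Your 20 mM is normally manageable, but dropping to 10 mM helps.

Before loading lipid, pass hot buffer through a fresh membrane with wetted supports on both sides. Resistance with buffer alone points to the assembly or a blocked needle. Push slowly, since forcing it splits membranes, and suspect a tear if the resistance suddenly vanishes.

If hot, prefiltered lipid still clogs, cholesterol may have crystallized, particularly near 50 mol% or after uneven drying. Remake a thin film with 30 to 40 mol% if your experiment allows, and dry it under vacuum for at least two hours. Finish on an odd pass so that unfiltered material stays in the starting syringe.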